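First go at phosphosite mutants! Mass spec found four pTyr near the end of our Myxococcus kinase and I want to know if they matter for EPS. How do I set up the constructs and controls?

Start with wild type, a kinase-dead Walker A Lys-to-Met mutant, a phosphatase deletion and those two mutations combined. These show which way phosphorylation pushes EPS with the tail intact. Add a clean kinase deletion and all four Tyr changed to Phe. Make the changes at the native locus by kanamycin/galK exchange, and complement the deletions. Leave single mutants for later, since these sites are often redundant.

Blot each strain for kinase and phosphotyrosine, lysing with 1 mM orthovanadate. If signal persists in the quadruple mutant, check for other tail tyrosines.

Measure EPS by trypan blue binding in three independent cultures at matched density, including an EPS-negative strain, and check spreading on 0.5% agar.

In Wzc-like kinases, Phe may mimic phosphorylation, since both can break tyrosine contacts between subunits. Treat the Phe mutant as an unphosphorylated mimic only if it matches kinase-dead. The phosphatase deletion tests excess phosphorylation better than Glu substitutions, which mimic pTyr poorly.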